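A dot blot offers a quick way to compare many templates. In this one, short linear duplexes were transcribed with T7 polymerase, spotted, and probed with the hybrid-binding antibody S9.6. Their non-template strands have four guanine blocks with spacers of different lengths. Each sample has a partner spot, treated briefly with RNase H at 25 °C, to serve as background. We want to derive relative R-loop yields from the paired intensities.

Write the untreated intensity as U = kR + B, where R is the R-loop amount, k the antibody response and B the background. If a fraction p survives digestion, the partner gives D = kpR + B. Hence

U − D = kR(1 − p).

Differences compare yields fairly only if p is constant. Here the displaced strands can form G-quadruplexes, and shorter loops tend to increase RNase H resistance. A template can therefore look poor simply because its R-loops survive.

Two spots cannot separate survivors from background. Transcribe dye-labelled versions, resolve them undigested on a native gel, and calculate

R-loop % = 100 × (faster + slower shifted bands) / whole-lane DNA fluorescence.

Establish that numerator independently of digestion. Neither band should form with ITP plus GMP in place of GTP, and only the faster should form with 7-deaza-GTP plus GMP. Both should trail untranscribed DNA folded into a quadruplex.

Protection has not appeared in every laboratory. Before trusting the blot, follow digestion on gels at 25 and 37 °C to learn whether p approaches zero for every template.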